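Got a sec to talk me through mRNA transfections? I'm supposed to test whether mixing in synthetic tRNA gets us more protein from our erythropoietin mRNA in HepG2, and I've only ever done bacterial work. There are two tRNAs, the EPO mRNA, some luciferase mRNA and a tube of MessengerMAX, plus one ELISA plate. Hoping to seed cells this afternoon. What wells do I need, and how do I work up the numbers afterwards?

Compare a fixed dose of EPO mRNA with and without each tRNA, and use EPO in the medium as your result. Keep luciferase in separate wells as a delivery check, because the tRNAs could boost it too.

1. Today, seed a 24-well plate with about 100,000 cells per well in 0.5 ml complete medium. HepG2 clump, so disperse them well and have someone show you the hood routine. Transfect at 70 to 80% confluence, usually in one or two days.
2. Plan triplicates of EPO alone, EPO with each tRNA at a low and a high dose, reagent only, and luciferase only. That makes 21 wells. Try 250 ng mRNA with 125 or 250 ng tRNA. Use the last three for EPO plus 250 ng unrelated tRNA if you can borrow some, since extra RNA can alter delivery.
3. Per well, dilute 1.5 µl MessengerMAX in 25 µl Opti-MEM and wait 10 minutes. Add the RNAs premixed in another 25 µl, wait five minutes, then drip onto the cells. Use RNase-free tips and keep RNA stocks on ice.
4. At 24 hours, check cell health, collect and spin the medium, and freeze aliquots. Assay the luciferase wells.
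5. Use two ELISA strips first, if they detach, to test 1:100, 1:1,000 and 1:10,000 dilutions against a few standards. EPO can easily exceed the range. Then run standards and samples in duplicate, which takes about 64 wells.
6. Fit a four-parameter standard curve, multiply by the dilution and average the duplicates. Subtract the reagent-only value, since HepG2 can make some EPO, then divide by the EPO-alone mean and plot all three wells.

If both EPO and luciferase are low, troubleshoot delivery first. If only the high tRNA dose lowers EPO, suspect toxicity or competition for reagent and use less. Repeat any gain on two more days before trusting it, which will need another ELISA plate.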